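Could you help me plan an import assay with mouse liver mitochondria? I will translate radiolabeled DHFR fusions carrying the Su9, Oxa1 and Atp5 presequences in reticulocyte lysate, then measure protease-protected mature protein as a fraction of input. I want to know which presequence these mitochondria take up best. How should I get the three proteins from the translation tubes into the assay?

Add all three straight from their lysate, as the last ingredient. Skip the customary ammonium sulfate precipitation and 8 M urea step. With yeast mitochondria, that treatment lowers import of the strong Su9 and Oxa1 fusions and raises import of the weak Atp5 fusion, so even identical handling hides real differences. The cause is unsettled.

Liver mitochondria may respond differently. If you later need more yield, test equal inputs of treated and untreated precursor side by side, and denature only if more is imported. For your ranking, keep every construct untreated.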